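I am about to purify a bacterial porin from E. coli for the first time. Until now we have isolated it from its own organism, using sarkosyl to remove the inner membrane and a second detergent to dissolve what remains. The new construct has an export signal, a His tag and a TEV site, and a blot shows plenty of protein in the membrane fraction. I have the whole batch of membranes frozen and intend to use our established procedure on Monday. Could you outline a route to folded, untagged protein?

Keep most of that batch frozen until you know whether sarkosyl harms recovery. A procedure that succeeds in the native organism can fail in E. coli, where the pretreatment may leave the porin insoluble in a detergent that extracts it from untreated membranes. This is easily mistaken for misfolding, and trying further detergents on the treated pellet may not rescue it.

1. Thaw a little material and pretreat only half with sarkosyl. Extract portions of both halves with your usual detergent, 1% SB3-14 or 5% Elugent. Blot the same proportion of each wash, supernatant and pellet. This is the deciding step, because the warning rests on limited evidence and sarkosyl suits many porins. If your established route recovers the protein well, use it.

2. Test TEV cleavage in each promising detergent. SB3-14 can inactivate the enzyme, so the strongest extraction may not be the most useful.

3. If direct Elugent extraction is preferable, homogenise total membranes in 20 mM Tris-HCl pH 8.0 containing 150 mM NaCl, 5% (v/v) Elugent and EDTA-free protease inhibitors. Leave them rotating at 4 °C overnight.

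4. Centrifuge for one hour at 100,000 × g. Dilute the supernatant to 1.25% Elugent and circulate it through nickel resin overnight at 4 °C.

5. Wash in buffer with 0.25% Elugent and 30 mM imidazole, then increase the imidazole to 250 mM for elution.

6. Digest with His-tagged TEV at room temperature overnight while dialysing down to 10 mM imidazole. Reapply to nickel and save the unbound protein.

7. Use gel filtration to replace the Elugent mixture with a defined detergent, for example 0.45% (w/v) C8E4. By this stage, chromatography has cleared the inner membrane contaminants.

8. Assess folding on this purified material, using its oligomeric state and its gel migration with and without boiling.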